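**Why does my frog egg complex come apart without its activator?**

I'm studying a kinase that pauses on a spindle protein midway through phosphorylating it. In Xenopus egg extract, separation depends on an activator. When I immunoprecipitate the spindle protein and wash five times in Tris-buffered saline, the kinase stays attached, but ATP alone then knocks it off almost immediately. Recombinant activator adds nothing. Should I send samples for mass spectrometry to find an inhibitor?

**Best answer**

You can get exactly this behavior when ADP escapes during the washes. In extract, the paused kinase may be sitting on the ADP from its last reaction, waiting for the activator to dislodge it. Five changes of saline could do that job instead, so your ATP walks straight in.

I'd hold off on mass spectrometry and give the ADP back. Split your beads in buffer containing 10 mM MgCl₂ and preincubate one portion with 10 µM ADP. Try progressively longer incubations until ATP-only release bottoms out. Don't rinse afterward, or you may empty the pocket again.

Then treat aliquots of both portions with buffer, 100 µM ATP, activator, or the two together. Take samples across 15 minutes at 16 °C and quantify kinase against spindle protein. You may need to adjust the ADP-to-ATP ratio because they compete, but use one ratio throughout the loaded set.

You're looking for activator dependence to return. This approach rests on limited evidence, so measure ADP dissociation before claiming an exchange mechanism. If loading makes no difference, your inhibitor search becomes worthwhile.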